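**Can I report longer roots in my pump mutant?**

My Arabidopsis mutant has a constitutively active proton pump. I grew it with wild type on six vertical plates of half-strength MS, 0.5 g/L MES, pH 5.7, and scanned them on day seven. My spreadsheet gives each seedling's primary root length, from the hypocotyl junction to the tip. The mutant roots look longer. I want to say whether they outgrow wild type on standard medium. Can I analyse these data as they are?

**Best answer**

Yes. This combination of genotype and medium causes trouble when the trait is root hair length. Activated pumps acidify lightly buffered agar enough to shorten their own hairs, so hair comparisons need 10 mM MES plates beside the standard ones. You measured primary roots, and that shortening does not extend to primary or lateral roots. Longer roots are an ordinary finding for activated lines on your medium.

Average the lengths for each genotype within each plate, then subtract the wild-type mean from the mutant mean. That gives you six differences. Plot them and run a paired t-test on the plate means, which allows for neighbouring seedlings having shared the same agar and light. For six plates, the 95% confidence interval is the mean difference plus or minus 2.57 × s/√6, where s is the standard deviation of the differences.

Check that both genotypes germinated at about the same time, since a head start also gives a longer root. Then report the difference with the seedling age and medium recipe.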